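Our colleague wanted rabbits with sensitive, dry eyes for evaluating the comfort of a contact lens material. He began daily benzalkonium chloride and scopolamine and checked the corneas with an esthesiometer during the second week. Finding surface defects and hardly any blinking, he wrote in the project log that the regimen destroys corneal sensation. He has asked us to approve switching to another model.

One early examination cannot establish lasting sensory loss. In guinea pigs, this combination causes near-anesthesia around day 10, followed by hypersensitivity by day 21 without any break in dosing. Support for that course is thin, and it may not transfer to rabbits.

Have a veterinarian assess the eyes and set humane endpoints. If welfare permits, pilot uninterrupted induction for at least three weeks, repeating sensitivity and slit-lamp examinations alongside saline controls. Start lens testing, with induction maintained, only if acute damage largely resolves and the eyes remain dry and become hypersensitive.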